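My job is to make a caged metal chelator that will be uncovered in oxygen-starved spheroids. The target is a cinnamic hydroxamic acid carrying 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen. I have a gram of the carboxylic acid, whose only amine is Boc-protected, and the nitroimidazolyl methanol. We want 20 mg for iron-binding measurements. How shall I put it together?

I'm tempted to copy the benzyl-type cages and couple a ready-made alkoxyamine, which fixes the point of attachment. But that means carrying my cage through an extra free intermediate on the strength of its cousins' behaviour. Precedent for forming a bond tells me little about whether a different reagent will last long enough to form it.

For this cage, the intermediate would be the nitroimidazolylmethyl hydroxylamine, which is known to be unstable. With neither a mechanism nor a lifetime to go on, I can't design handling around it. I'd spend my alcohol and probably get little chelator.

So I'll build the protected hydroxamic acid first, with carbonyldiimidazole and hydroxylamine hydrochloride, and turn the alcohol into its chloride, remembering that it's a potent alkylator. The hydroxamic acid gets 1.05 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes, then 1.05 equivalents of chloride and 18 hours at room temperature. Runaway is possible, so I'll stay small and never heat. The known 70–85% yield belongs to another substrate, so I'll pilot this alkylation and confirm O-attachment by carbon NMR.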